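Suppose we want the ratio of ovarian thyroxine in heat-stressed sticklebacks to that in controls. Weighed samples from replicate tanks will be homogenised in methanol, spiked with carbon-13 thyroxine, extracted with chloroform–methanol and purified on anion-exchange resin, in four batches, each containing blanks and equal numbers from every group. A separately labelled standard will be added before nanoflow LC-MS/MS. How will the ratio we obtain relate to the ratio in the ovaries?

Some thyroxine will be lost during solvent extraction and on the resin, and the loss may differ among the four batches. The question is whether that variation can reach the final ratio.

The carbon-13 thyroxine is added to the homogenate before those steps and behaves almost identically to the natural hormone. If one batch recovers 70% and another 40%, each loses native and labelled thyroxine in the same proportion, so the concentration calculated from their signal ratio is unchanged. The two forms also elute together and experience the same ion suppression. The second standard, added just before injection, allows recovery to be measured separately, and the blanks reveal background or carryover. Poorer recovery would mainly reduce precision, provided that the peaks remain quantifiable.

A batch error could still escape this correction, for example if one batch received slightly too much spike. However, every batch contains equal numbers from each group, so such an error scales heat-stressed and control values alike and cancels in their ratio. To bias the comparison, the procedure would have to treat the two groups differently in a way that the label does not track, and nothing here suggests that it would.

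The measured ratio of thyroxine per gram should therefore match the true ovarian ratio, within ordinary sampling and measurement error, with tanks as the units of replication. A true twofold difference will read as about twofold.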